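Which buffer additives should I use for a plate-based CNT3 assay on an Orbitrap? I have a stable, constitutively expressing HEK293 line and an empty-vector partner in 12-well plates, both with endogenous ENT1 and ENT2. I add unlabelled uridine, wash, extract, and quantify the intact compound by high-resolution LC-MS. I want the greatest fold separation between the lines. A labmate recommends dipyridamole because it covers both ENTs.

Try 50 nM nitrobenzylthioinosine (NBMPR) first, although it leaves ENT2 working. Your empty-vector signal is the denominator, and dipyridamole can push it up so much that separation falls by about half even as the CNT3 peak grows. NBMPR tends to avoid that rise.

No amount of mass resolution distinguishes added uridine from the identical molecule made by the cell. A fuller block may keep that uridine inside your controls. This mechanism remains a hypothesis, and the effect is known from one inducible system, so verify it on your plates.

Assign triplicate wells of both lines to vehicle, 50 nM NBMPR and 5 µM dipyridamole. Give them 10 µM uridine for 10 minutes, and duplicate the layout without substrate. Higher blanks under an inhibitor suggest retention. Normalise to protein, then rank conditions by CNT3 signal divided by empty-vector signal. Use blanks only for diagnosis, since subtracting them makes that quotient unstable.

The winner applies only to uridine. Gemcitabine has negligible background and can favour dipyridamole, so each new compound needs its own comparison.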